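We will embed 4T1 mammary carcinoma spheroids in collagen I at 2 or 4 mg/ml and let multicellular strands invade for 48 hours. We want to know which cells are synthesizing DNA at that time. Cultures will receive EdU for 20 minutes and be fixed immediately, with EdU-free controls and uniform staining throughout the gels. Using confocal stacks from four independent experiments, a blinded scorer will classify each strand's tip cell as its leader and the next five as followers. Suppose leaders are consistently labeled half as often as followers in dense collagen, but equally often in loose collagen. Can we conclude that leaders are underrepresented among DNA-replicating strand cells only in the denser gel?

The claim concerns which cells are replicating DNA at the time of fixation. With one leader and five followers per strand, equal labeling makes leaders one sixth of the labeled cells. Halving their labeling frequency makes them one eleventh. The issue is whether an artifact could produce that shift in dense collagen alone.

Cells could change position between labeling and scoring. However, invasion at roughly 5 to 20 μm per hour moves a cell only about 2 to 7 μm during the pulse, less than a cell length, and leader replacement generally takes hours. Few cells will therefore swap roles in 20 minutes. Nor will labeled cells have time to pass through G2 and divide, since fixation is immediate.

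EdU delivery deserves attention because a small molecule needs tens of minutes to diffuse through a millimeter of gel. Yet a leader and its followers lie within about 100 μm of each other, a distance crossed in tens of seconds, so they receive nearly the same exposure. Both gels are more than 99% water and offer little obstruction to a nucleoside. Uniform staining argues against a detection gradient, while the EdU-free controls account for background. Confocal stacks separate overlapping nuclei, and blinding limits biased assignment of tips.

Comparing leaders with followers in the same gel also controls for any general slowing of proliferation in dense collagen. A twofold deficit recurring across four independent experiments, against consistently equal labeling in loose gels, directly supports a difference between the conditions. It could arise because leaders delay S phase or because cells in other phases preferentially take the lead, but the proposed statement holds either way.

There is little risk that the pattern is an artifact. At 48 hours, leaders can be concluded to be underrepresented among DNA-replicating strand cells at 4 mg/ml and not at 2 mg/ml.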